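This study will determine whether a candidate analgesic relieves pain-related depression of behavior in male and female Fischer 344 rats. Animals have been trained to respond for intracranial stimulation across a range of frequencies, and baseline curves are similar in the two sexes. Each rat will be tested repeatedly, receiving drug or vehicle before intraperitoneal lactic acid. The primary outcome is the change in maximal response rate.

Acid concentration will be calibrated within each sex, because similar baselines can conceal a threefold difference in sensitivity. We will pilot ascending concentrations at 1 ml/kg and select those giving similar, partial reductions in maximal rate, expecting about 1.8% for females and 5.4% for males. Females will never receive 5.4%, since limited evidence suggests one injection can nearly abolish responding, without recovery in two weeks. Every rat must regain its original baseline before retesting, and the sexes will be analyzed separately. Findings across laboratories are mixed, so our pilot must verify these concentrations.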